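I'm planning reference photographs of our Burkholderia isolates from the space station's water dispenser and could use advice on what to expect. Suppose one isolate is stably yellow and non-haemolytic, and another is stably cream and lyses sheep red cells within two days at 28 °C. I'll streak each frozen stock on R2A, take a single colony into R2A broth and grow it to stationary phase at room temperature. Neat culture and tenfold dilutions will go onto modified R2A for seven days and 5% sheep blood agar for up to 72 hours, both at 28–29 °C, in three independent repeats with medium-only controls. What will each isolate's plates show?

Burkholderia from water systems generally grow well on R2A and blood agar at 28–29 °C. Seven days gives pigment ample time to develop, and your blood plates are held at the temperature where the cream isolate lyses cells, with a day to spare.

Picking a single colony could matter if a stock were a mixture of colour or haemolysis variants. These traits are stable, however, so one colony should represent each isolate, and three independent repeats would expose an odd pick. Growing the broth to stationary phase at room temperature should add at most a short lag, since the colonies develop their appearance over many generations on the final plate.

Neat culture and the first dilutions should give confluent growth, thinning to separate colonies further along the series. Those separate colonies will make the best photographs, using reflected light for colour and transmitted light for haemolysis. The medium-only controls should remain free of growth, with the blood agar evenly red.

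In all three repeats, expect the first isolate to form yellow colonies on modified R2A and to grow on blood agar with no surrounding clearing through 72 hours, although its yellow may be less obvious against the red. The second will form cream colonies on both media, with haemolysis on blood agar by about 48 hours and more evident by 72, appearing as halos around separate colonies and merged zones where growth is dense.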